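Immunostaining is meant to map where a protein lies. In fly larvae fixed before antibody is added, however, the surface protein Basigin can be invisible in the epidermis, although staining live tissue reveals it. Fixation possibly hides the binding site, but the cause is unknown.

Likewise, a sandwich antibody assay detects the bacterial glycolipid lipoarabinomannan more sensitively once alkali has removed its esters, which probably obstruct the antibodies. In both cases, preparation decides how much of a target can be recognised.

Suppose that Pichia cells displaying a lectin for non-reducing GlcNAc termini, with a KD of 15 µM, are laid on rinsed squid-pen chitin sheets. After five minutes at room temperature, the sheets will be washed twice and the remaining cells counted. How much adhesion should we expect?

Again recognition depends on a single kind of site, so abundant material may offer little to bind. The lectin corresponds to the antibody, and chain ends to its sites. These are few and probably buried, so counts may approach background and make a working lectin look inactive.

That is a suspicion for sheets, but on untreated commercial chitin beads such adhesion can fail almost completely, and partial chitinase digestion rescues it. Unlike stripping esters, cutting chains creates new sites. Try mixed endo- and exochitinases at 0.1–1 mg/mL and pH 6 for 15–240 minutes, treating these conditions as provisional. Rinse out the released sugars, and test displaying and control cells on digested and untreated sheets. If ends are limiting, only displaying cells on digested sheets should attach well.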